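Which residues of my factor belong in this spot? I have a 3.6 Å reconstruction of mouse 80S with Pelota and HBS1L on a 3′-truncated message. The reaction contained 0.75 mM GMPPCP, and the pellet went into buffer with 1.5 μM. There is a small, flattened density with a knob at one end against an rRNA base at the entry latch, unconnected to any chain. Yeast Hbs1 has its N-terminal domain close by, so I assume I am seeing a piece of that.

Quite possibly none of them do. A flat shape with a knob could be the base and phosphates of GMPPCP, lodged where truncating the message made room. Your ribosomes saw 750 μM, and the 500-fold drop exists only on paper. Use C ≈ C_buffer + f × C_assembly, with f as the carried-over share of the final volume. An f of 0.03 would give 24 μM.

First check that the density matches a nucleotide elsewhere in your map in size. If so, fit GMPPCP, regardless of the copy in HBS1L, and look for stacking plus basic residues or magnesium around the phosphates. Refine it and rival additives against one half-map, then score them against the other.

Proximity in yeast is weak support, because that extension may not be conserved and an ordered domain should show secondary structure.

Report a good fit as consistent with GMPPCP and probably introduced during assembly at 0.75 mM, without proposing a role. Leave a doubtful fit out. This explanation is not firmly established, so compare a longer-message map at matched resolution or, better, substitute the analog.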